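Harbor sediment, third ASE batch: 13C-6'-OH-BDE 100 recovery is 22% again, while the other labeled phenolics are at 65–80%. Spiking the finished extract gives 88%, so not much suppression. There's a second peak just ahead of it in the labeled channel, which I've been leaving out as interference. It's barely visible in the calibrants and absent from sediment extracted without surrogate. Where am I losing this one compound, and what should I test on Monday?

Your missing surrogate is probably that earlier peak. Native and labeled 6'-OH-BDE 100 both convert, probably by rearrangement, to an earlier-eluting OH-pentaBDE. ASE enhances this, so calibrants show little. See whether the two peaks together approach 65–80%.

On Monday, spike this surrogate alone into duplicates of:

- Sediment extracted with your usual ASE method.
- Sediment shaken in the same solvent at room temperature.
- Unspiked ASE extract, just before cleanup.

If only ASE enlarges the peak, cooler extraction may help. If all three do, check cleanup and evaporation, especially basic or heated steps. Should the areas not add up, analyze a stronger cleanup elution for retained surrogate.

Reprocess all three batches, including calibrants and blanks. Locate both peaks from each injection's labeled channel and sum them in each channel before taking the ratio. Recheck nondetects, flagging any detection resting on the product alone. The two forms may respond differently, so check accuracy with native matrix spikes before reporting.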